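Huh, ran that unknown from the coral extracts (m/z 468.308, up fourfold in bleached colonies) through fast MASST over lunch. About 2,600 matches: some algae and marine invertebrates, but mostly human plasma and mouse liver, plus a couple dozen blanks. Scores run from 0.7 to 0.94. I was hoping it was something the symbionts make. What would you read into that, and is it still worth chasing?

My bet is lysophosphatidylcholine 14:0 ([M+H]+ 468.3085), assuming positive mode. It's a widespread lipid, which fits the plasma and liver hits and makes a symbiont-specific product unlikely. Repositories are mammal-heavy, though, so the counts can't tell you who makes yours. Fast MASST also scores simplified spectra and can overcount, so if you plan to report that distribution, first rescore each hit against its raw spectrum and keep those still above 0.7.

It's worth a day, since the increase could reflect membrane remodeling during bleaching.

- Look for fragments at 184.073 and 104.107, then confirm retention with a standard, because the dominant 184 inflates scores. A loss of 141.019 instead suggests isomeric LPE 17:0.
- Check your own blanks. A couple dozen public ones probably reflect carryover.
- See whether other lysolipids rose too, and check normalization and handling, since symbiont loss or thawing can mimic an increase.

If it holds up, compare separated host and symbiont fractions. For symbiont markers, try galactolipids and DGCC betaine lipids.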